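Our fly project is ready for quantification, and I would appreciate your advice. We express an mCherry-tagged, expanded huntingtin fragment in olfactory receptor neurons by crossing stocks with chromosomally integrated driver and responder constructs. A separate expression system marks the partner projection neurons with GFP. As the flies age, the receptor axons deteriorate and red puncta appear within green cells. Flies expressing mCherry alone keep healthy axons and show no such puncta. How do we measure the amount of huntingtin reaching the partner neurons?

Your confocal comparison can go ahead as designed. A similar pattern would be ambiguous in an animal injected with AAV, where dying axons may release vector and cause their partners to express the construct. A healthy reporter control would miss that event. Your constructs are inherited on chromosomes, so axon breakdown has no vector to liberate.

Collect both genotypes at the same ages and rearing temperature, and acquire stacks with identical settings. With filenames coded, build a three-dimensional mask from the GFP channel. Count only red puncta fully enclosed by that mask, inspecting orthogonal views because axons and dendrites intertwine in the antennal lobe. Divide the count by the green volume, average the two lobes, and compare genotypes across ages with each fly as one observation.

Include the routine checks that the driver is silent in projection neurons and that the responder gives no signal without it. If those hold, you can interpret the enclosed puncta as evidence of huntingtin transfer. Record axon condition as well, since the protein could come from living terminals or debris.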